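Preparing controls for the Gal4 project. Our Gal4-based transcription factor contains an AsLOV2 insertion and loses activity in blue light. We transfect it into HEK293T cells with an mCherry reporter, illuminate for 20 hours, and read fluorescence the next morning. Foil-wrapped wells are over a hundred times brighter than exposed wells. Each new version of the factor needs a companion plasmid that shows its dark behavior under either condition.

1. Clone Q513L first, numbered as in full-length phototropin. It interrupts signaling from the flavin to the Jα helix. The customary C450V only stops adduct formation and can still switch overnight.
2. If you include C450V or the lit mimic I532E/A536E, allow for a tenfold or larger response and keep the parent's full detection range. Neither is reliably locked, and C450A should not be presumed safer.
3. Plate each mutant, the parent and the factor without AsLOV2 in both conditions. Use the real intensity for all 20 hours, because a shorter test could miss a leak that builds up.
4. Read untransfected cells and compute (dark − background)/(light − background). Uncorrected autofluorescence compresses ratios.
5. Require a ratio near one together with brightness like the unlit parent's, because an inactive protein passes the ratio test alone.
6. When a mutant responds but the factor without AsLOV2 stays steady, suspect leftover switching before phototoxicity.
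7. Repeat this validation for every fusion. Support for Q513L comes from a single construct, and other laboratories have had mixed outcomes.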